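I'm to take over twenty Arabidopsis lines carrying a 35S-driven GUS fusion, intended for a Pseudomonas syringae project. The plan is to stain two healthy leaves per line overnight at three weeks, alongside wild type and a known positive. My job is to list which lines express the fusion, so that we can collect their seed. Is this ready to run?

I'd be measuring resting plants that are destined for use under stress. That becomes a problem when the resting value is taken to describe the stressed tissue, which may behave differently. In Pseudomonas-infiltrated leaves, 35S output can go down, stay put or go up, with unexplained disagreement between labs. Anyone claiming a level during infection has to check it there.

But my list makes no such claim. It only separates lines that make the fusion from lines that don't, and a baseline stain is adequate for that. No reading is being carried over into another condition.

So the plan can run as written. I'll stain the healthy leaves, clear them in ethanol, compare them with the two controls and keep seed from the lines that turn blue.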